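When does a correction make a measurement worse? Yeast geneticists locate a protein on DNA by attaching a cutting enzyme, then dividing its cuts by those of the enzyme alone. A mutation that makes the free enzyme more abundant inflates the divisor, and intact binding seems to vanish.

In magnetic resonance estimates of liver iron, dividing by muscle signal is meant to cancel scanner scaling. On a stable scanner it can add scatter instead, possibly because rapid pulses leave muscle's signal weak and erratic. Both corrections import the reference's own behaviour.

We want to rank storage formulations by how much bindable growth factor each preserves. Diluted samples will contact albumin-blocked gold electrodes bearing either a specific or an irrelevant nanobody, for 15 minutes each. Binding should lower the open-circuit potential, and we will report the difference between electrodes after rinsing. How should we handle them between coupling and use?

The ranking relies on a second measurement that may have responses of its own. Like the free enzyme, the irrelevant nanobody electrode can be moved by the experiment, and like muscle, it hands every fluctuation to the result. An upward shift would deepen the apparent binding signal, making a spoiled formulation look serviceable.

Such shifts occur on this surface despite albumin blocking, even when the proteins responsible rinse off. Nobody knows why, and buffer blanks miss them. Whereas the imager may drop the reference, we can stabilise ours. Keep every electrode overnight at 4 °C in 10 nM lysozyme in 1× phosphate-buffered saline (PBS). Rinse with PBS, incubate in blank buffer for 15 minutes, then rinse and read the baseline in 0.001× PBS. Before ranking anything, confirm that spare controls stay flat with growth factor and with each formulation alone, and that the sensors still respond.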